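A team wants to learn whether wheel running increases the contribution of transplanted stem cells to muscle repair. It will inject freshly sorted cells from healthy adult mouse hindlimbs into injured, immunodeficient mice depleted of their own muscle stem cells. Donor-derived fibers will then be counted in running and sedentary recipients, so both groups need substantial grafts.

**What could weaken the comparison before any mouse runs?**

Routine isolation could leave the grafts small. Dissociation activates p38 and JNK, and cells prepared without SB202190 and SP600125 are fewer, survive less well and engraft more poorly in such hosts.

**Would any inhibitors of those kinases do?**

They might not, since this pair may owe some benefit to other targets.

**How should both groups' cells be prepared?**

Digest, lyse red cells, stain and sort in 10 µM SB202190 plus 2.5 µM SP600125. Harvest and wash at one-tenth strength.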